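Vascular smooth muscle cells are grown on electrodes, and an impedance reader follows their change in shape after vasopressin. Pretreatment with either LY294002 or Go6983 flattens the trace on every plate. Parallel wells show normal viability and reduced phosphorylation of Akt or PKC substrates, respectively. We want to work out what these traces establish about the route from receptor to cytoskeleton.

Start with how a flat trace comes about. In a simple model, the fraction of response remaining under a drug is R = K × C, where K is the fraction spared by its action on the kinase and C is the fraction spared by its other actions. The instrument reports only R.

An irrelevant kinase gives K = 1 even when fully inhibited, yet R still approaches zero if C does. Both drugs reportedly affect L-type calcium channels, so one channel could flatten both traces. Replication sharpens R, viability excludes death, and blots show kinase inhibition. None separates K from C. The steps follow from that gap.

1. Identify what could lower C. List off-targets at the working concentrations and look for overlap. The channel qualifies only if it is functional in these cells.
2. Keep K while changing C, which is the decisive step. Use an unrelated PKC inhibitor, and wortmannin at up to 1 µM.
3. Verify that those replacements work throughout the recording. Check PKC substrates and phospho-Akt, and replenish wortmannin because it decays.
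4. Lower C directly with nifedipine and, separately, diltiazem.
5. Titrate each drug with and without vasopressin. Needing far more drug to flatten the trace than to inhibit the kinase points toward C.
6. Apply activators alone, covering the receptor's canonical pathway. They test sufficiency rather than necessity, and PMA misses atypical PKCs.
7. Score another output, such as gene induction. Its survival suggests intact receptor signalling and separate branches.

If a replacement suppresses the kinase while R stays near 1, the original hit was probably off-target. Assign a kinase only when independent perturbations agree.

The same equation governs channel blockers, especially at high doses. Keep the channel provisional until you have knocked it down and measured whether the kinase inhibitors reduce calcium entry.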